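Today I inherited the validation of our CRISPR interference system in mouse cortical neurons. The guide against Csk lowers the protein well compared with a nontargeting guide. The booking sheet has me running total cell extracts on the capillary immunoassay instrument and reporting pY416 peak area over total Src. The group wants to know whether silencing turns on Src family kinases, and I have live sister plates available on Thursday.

A capillary will average the cell's kinase pools just as a gel does. Csk works at the plasma membrane, while some Fyn sits near the nucleus with little Csk to lose. My peaks could barely move despite real local activation, and dividing by total Src would not help.

I need to change Thursday's sample preparation. I'll label the living neurons with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, quench with glycine, and extract in 1% Triton X-100 with protease and phosphatase inhibitors. SDS must wait until elution, because the kinases reach the beads only by holding on to labeled surface proteins. After setting aside input, I'll collect those complexes on streptavidin, wash and elute.

My readout will be eluate pY416 area over input pY416 area, compared between paired guides at fixed loading proportions. I'll show the separate areas as well.

I am extrapolating from limited shRNA and blot evidence, so I'll first check buffer compatibility, linearity and no-biotin background on this instrument.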